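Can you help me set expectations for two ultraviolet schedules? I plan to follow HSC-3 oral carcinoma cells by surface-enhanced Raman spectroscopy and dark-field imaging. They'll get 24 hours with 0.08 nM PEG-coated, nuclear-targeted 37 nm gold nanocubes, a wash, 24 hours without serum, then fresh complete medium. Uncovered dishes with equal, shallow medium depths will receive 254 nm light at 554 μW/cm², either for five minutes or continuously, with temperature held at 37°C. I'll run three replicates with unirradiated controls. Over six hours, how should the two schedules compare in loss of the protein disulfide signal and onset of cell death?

The nanocubes enhance Raman scattering from molecules within a few nanometres, so the disulfide band near 500 cm⁻¹ reports on proteins beside them. Light at 254 nm damages DNA and breaks disulfides, both directly and through excited aromatic residues. Five minutes delivers about 0.17 J/cm² at the medium surface, while six hours delivers about 12 J/cm², or 72 times as much.

Could the gold itself distort that comparison? Free particles are washed away, and even ten thousand cubes per cell would cover only roughly 14 µm² of a footprint of several hundred, so shielding is slight. The light is also far from their visible plasmon resonance and much too weak to heat them appreciably. Any local sensitization would operate under both schedules, with the same loading, and would not plausibly erase a 72-fold dose difference.

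Expect continuous exposure to give faster, more complete disulfide loss and earlier death. The schedules should match for the first five minutes, then diverge, with continuously irradiated cells probably rounding, shrinking or blebbing within the first few hours. The pulse should give a smaller, slower decline, with further loss as cells begin dying. Even allowing for absorption by the medium, five minutes is a heavy UVC dose, so expect delayed death that may start within your window and continue beyond it. The gap in onset will be far smaller than 72-fold because apoptosis takes time. Unirradiated controls should retain their signal and morphology.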